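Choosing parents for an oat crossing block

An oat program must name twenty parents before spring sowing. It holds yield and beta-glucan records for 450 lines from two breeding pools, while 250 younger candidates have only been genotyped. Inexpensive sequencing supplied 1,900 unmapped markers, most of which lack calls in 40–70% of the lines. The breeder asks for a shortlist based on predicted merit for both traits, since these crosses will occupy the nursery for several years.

A hasty shortlist may omit some of the best parents. Replacing gaps with marker means makes sparsely genotyped candidates look ordinary, and a test on masked calls can seem to endorse that shortcut by returning a median R² near zero for the alternatives. However, this score, 1 − sum((true − imputed)²)/sum((true − mean)²), concerns recovery at single markers. Breeding values draw on relationships estimated over all of them. Multivariate imputation tends to help most when gaps are abundant and recovery looks poorest. Accumulation of weak signals is a plausible, unproven explanation.

1. Admit markers with up to about 70% missing. A stricter filter usually costs accuracy unless the survivors already saturate the genome.
2. Combine tested lines, candidates and genotyped relatives in one matrix, excluding trait records.
3. Insert means as starting values. In order of increasing missingness, regress each marker's observed calls on the other markers with a 100-tree random forest, and overwrite its gaps with continuous predictions.
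4. Measure each pass's change as sum((new − old)²)/sum(new²). When it first increases, take the previous matrix. Allow ten passes at most. If this is too slow, try expectation maximization or nearest-neighbor imputation across markers, although the latter recovers calls poorly without a partner marker at r² of 0.5 or more.
5. Make the decisive comparison. Cross-validate GBLUP on the imputed and mean-filled matrices with identical, repeated folds, correlating predictions with withheld phenotypes. Test marker filters likewise. Examine each trait, since the winner can differ, and each pool, since differences between pools can inflate accuracy.
6. Refit on all tested lines with each trait's winning matrix, predict the candidates, and select twenty using the program's trait weights.

Support for this procedure comes from a few cereals with mostly random, simulated gaps. Real gaps may behave differently, and step 5 may reveal little gain. Should a reliable map become available, haplotype-based imputation is probably preferable.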